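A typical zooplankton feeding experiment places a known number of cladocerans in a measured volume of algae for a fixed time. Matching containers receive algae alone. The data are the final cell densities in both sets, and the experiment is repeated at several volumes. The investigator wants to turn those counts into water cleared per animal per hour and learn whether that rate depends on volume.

Keep the ratio of water depth to internal diameter the same at every volume. The reason follows from how the counts arise.

Algae starting at density C0 and growing at rate k reach Cc = C0 exp(kt) after time t. With N animals each clearing at rate F in volume V, they reach Cg = C0 exp(kt − NFt/V). Dividing and taking logarithms gives F = V ln(Cc/Cg)/(Nt).

Algal growth cancels, but anything that changes the animals' behaviour stays inside F. Relatively deep, narrow water slows their swimming and lowers F, even with unchanged oxygen. Adding volume by deepening therefore lowers clearance, while adding it by widening generally raises it. Neither isolates volume.

Now fix r = h/D, with depth h and diameter D. A cylinder holds V = πD²h/4 = πrD³/4, so choose D = (4V/(πr))^(1/3) and h = rD, in millilitres and centimetres.

This scaling is an inference that has not been tested directly, and absolute depth still grows. Check it by repeating the volumes at a second ratio and testing the interaction.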